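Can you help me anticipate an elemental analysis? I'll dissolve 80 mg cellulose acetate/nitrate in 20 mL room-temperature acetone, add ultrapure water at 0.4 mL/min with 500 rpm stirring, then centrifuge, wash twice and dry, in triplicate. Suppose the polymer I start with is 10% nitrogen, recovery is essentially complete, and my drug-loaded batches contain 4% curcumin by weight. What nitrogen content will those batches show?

Curcumin contains no nitrogen, so it simply dilutes the polymer's share, provided the processing neither removes nitrogen nor adds other mass.

The nitrogen is held in nitrate esters, which can be lost with alkali, strong acid or heat. Room-temperature acetone and ultrapure water supply none of these, and curcumin is too weak an acid to matter. Stirring and centrifuging leave the esters intact. Precipitation could in principle separate acetate-rich from nitrate-rich material, but essentially complete recovery leaves little room for that.

Retained water or acetone would lower the reading, with each 1% by weight costing about 0.1 percentage point of nitrogen. It would take about 4% to match the curcumin's effect, which is unlikely after two washes and drying to constant weight. Dry gently under vacuum, since dry nitrate-rich cellulose ignites readily, and tell the analyst what it is.

Expect about 9.6% nitrogen, from 10% × 0.96, with drug-free particles staying near 10%. The 0.4-point drop is close to the usual tolerance of combustion analysis, roughly 0.3 points, so it will be only a coarse check on loading.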